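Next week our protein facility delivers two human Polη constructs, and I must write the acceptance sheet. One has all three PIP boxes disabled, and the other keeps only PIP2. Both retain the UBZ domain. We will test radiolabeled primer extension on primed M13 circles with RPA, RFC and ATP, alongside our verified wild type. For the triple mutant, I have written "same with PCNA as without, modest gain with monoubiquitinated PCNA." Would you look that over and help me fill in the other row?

Change that row to "lower with both clamps," or you will send back correctly made protein. Clamp loading apparently leaves the primer terminus harder to engage unless PIP1 or PIP3 is present. Ubiquitin offers no rescue when every PIP box is gone, because the UBZ cannot stimulate by itself.

For the PIP2-only construct, write "lower with PCNA, slightly higher with monoubiquitinated PCNA." PIP2 cannot overcome the obstacle alone, but it lets the UBZ contribute.

Start at 1 nM enzyme, 1.3 nM DNA, 360 nM RPA, 10 nM RFC and 20 nM clamp trimer, for 10 minutes at 30°C. Get a clear, unsaturated signal without PCNA, and require it to match your reference. Score the proportion of primers passing a fixed length, and express each clamp lane relative to that construct's own clamp-free lane. Wild type must be stimulated to validate loading.

If the triple mutant's lanes are flat, examine loading and saturation. A gain suggests swapped tubes or another polymerase. These directions rest on sparse, qualitative evidence, so establish tolerances by repeating verified lots.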